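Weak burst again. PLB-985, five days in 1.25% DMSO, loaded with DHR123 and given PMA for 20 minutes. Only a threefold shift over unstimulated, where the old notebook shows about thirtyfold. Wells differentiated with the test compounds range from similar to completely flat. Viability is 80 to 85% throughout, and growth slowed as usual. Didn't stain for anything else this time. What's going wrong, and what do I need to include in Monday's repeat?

My best bet is incomplete differentiation, followed by bad PMA or oxidized DHR. Slowed growth doesn't prove maturation, and the compound wells can't be interpreted until the control works.

For Monday, include:

1. CD11b and a viability dye on undifferentiated, DMSO-only and compound-treated cells. Weak CD11b induction with DMSO alone points to differentiation, so try day six or seven, keep density below 1 × 10^6/mL, and fall back on an early-passage, mycoplasma-negative thaw.
2. Fresh versus old PMA, at 100 nM for 20 minutes at 37°C. Rescue by fresh stock identifies the problem.
3. Fresh DHR123, around 1 µM for 10 minutes in the dark, plus unloaded and unstimulated tubes. Bright unstimulated cells suggest oxidized dye or handling activation, so compare raw intensities as well as ratios.
4. Donor neutrophils, if available. A strong burst with the same reagents puts the fault in the PLB-985 culture.
5. Compounds added to control-differentiated cells just before PMA, to reveal direct inhibition or scavenging. Wash the compound-differentiated cells and match viable counts. If any compound targets prenylation or vesicle trafficking, save treated and control pellets for ITGAM (CD11b) qPCR, since it might lower both burst and surface CD11b without blocking differentiation.

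Before then, reopen the existing histograms. A small bright population suggests only some cells matured, whereas a uniform weak shift favors a reagent problem. Start cultures in time for Monday, and acquire promptly after stimulation.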